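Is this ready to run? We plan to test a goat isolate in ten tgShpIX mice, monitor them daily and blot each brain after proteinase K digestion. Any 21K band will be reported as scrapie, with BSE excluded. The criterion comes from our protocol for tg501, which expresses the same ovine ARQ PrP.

Best answer: You are transferring a one-marker rule to another host, and markers often stop being exclusive outside their original setting. Rat fat cells, for instance, already carry several markers of myelin-forming cells, so staining overcounts their conversion.

Your 21K rule could overcount scrapie and clear a BSE case. Reference goat BSE sometimes gives 21K in tgShpIX even though tg501 gives only 19K. Why is unproven.

Revise it first. Test the same homogenate in ovine VRQ and bovine PrP mice too, with BSE and scrapie references in each line. Keep the individual blots, and let any 19K leave BSE open. Score efficiency from fraction positive and survival, and flag BSE if VRQ is lowest. Exclude it only when profile and blots both indicate scrapie.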